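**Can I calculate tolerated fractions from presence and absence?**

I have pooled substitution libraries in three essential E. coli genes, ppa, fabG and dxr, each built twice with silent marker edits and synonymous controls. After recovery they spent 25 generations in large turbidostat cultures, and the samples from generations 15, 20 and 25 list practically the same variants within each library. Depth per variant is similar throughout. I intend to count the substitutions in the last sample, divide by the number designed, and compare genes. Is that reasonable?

Yes, go ahead. Presence is misleading when essential-gene libraries are read soon after editing, while defective variants are still draining away at a different speed for each gene. Your variant lists held steady from generation 15 to 25 in every library, so you already have a stable common endpoint. More culturing would add little and could cost you viable slow growers.

You can do the whole analysis with the reads you have.

1. Keep only reads in which a substitution appears together with its intended silent markers. This stops most sequencing errors from being counted as variants.
2. Work out what fraction of the synonymous controls you detect in each library, using your earliest sample. Coverage should be high and similar across genes, because an edit that was never made looks just like one that was not tolerated.
3. Apply one detection threshold, such as about ten reads, to all the generation-25 samples.
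4. Divide the number of substitutions passing it by the number designed for that gene.
5. Do this separately for the two builds. Avoid ranking genes whose difference is no larger than the disagreement between builds.
6. Inspect the known catalytic residues, where most substitutions should be missing. Construct any unexpected survivor on its own before describing it as active.

A variant can be present and still carry a growth cost. To annotate those, take variants with at least five reads in your first sample and fit log frequency against generation, weighted by inverse Poisson variance. Subtract the most common slope, and mark strongly negative variants as impaired.

When you write it up, give the strain, medium, threshold and generation, since your fractions describe tolerance under those conditions.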